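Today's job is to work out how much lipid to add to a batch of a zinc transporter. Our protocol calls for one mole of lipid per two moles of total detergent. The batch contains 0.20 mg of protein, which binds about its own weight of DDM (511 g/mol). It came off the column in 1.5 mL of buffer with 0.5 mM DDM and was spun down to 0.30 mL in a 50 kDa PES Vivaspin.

A quick answer would call for about twice too much lipid. It would treat the 70 kDa micelles as trapped by the 50 kDa membrane, count 0.75 µmol of free DDM and end up at 0.57 µmol of lipid.

That size comparison tells me little. Dilute DDM goes through this particular concentrator almost unhindered, whereas a 30 kDa PES or 50 kDa cellulose unit would hold back a substantial share. I need the empirical factor, cf, for my device and feed concentration, on a scale from zero for free passage to one for full retention.

With cf near zero and fold concentration n = 5, free DDM is initial × [1 + cf × (n − 1)] = 0.5 mM. My 0.30 mL holds 0.15 µmol. Bound DDM stays regardless and contributes 0.20 mg, or 0.39 µmol. The total is 0.54 µmol, so I plan on 0.27 µmol of lipid.

The factor rests on limited protein-free measurements. Before committing the batch, I'll check it with a matching buffer spin and assay an aliquot of the concentrate.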